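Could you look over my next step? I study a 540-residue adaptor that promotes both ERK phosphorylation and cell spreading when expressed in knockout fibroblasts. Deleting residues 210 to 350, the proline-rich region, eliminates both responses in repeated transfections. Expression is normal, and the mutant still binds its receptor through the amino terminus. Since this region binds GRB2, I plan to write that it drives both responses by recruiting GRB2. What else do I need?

So far, you can write only that the mutant is inactive. Such a large cut could disable a neighboring element while sparing expression and receptor binding.

First, cover roughly residues 160 to 400 with consecutive 20-residue deletions, and subdivide any that lose activity. Also make tagged, nested truncations from both ends of the same isoform, including fragments lacking 210 to 350. For each readout, calculate (mutant − empty vector)/(wild type − empty vector) from parallel samples, using replicates to judge partial losses.

A hit within 210 to 350 supports your assignment. If the only hit is outside, and a fragment containing that flank works alone, move the assignment there.

Then replace each required segment with scrambled or unrelated sequences of identical length. Assay phosphorylation and spreading separately, since one may need only spacing while the other needs the sequence. Rescue indicates a probable spacer for that response.

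Turn to GRB2 once the required segment falls within your smallest active fragment. Disrupt several different GRB2 contacts with small mutations and confirm lost binding in your fibroblasts. A response that persists argues against GRB2 as its mediator.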